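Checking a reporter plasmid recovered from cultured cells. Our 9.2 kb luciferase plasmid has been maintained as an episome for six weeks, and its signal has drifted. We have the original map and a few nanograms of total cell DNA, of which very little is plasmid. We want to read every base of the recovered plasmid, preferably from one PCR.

1. Place two non-overlapping primers facing each other in unique sequence, with 5′ ends about 130 bp apart. Back-to-back primers would overwrite about 50 bases.
2. Amplify with PrimeSTAR GXL, since other enzymes are untested. The short product does not swamp the reaction: you also get the whole circle plus 130 bp, almost as efficiently as with outward primers.
3. Gel-purify and sequence the 9.3 kb band, because it contains internal copies of both primer sites.
4. Call each site from reads extending past that primer's 5′ end, because terminal copies merely report the oligo.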